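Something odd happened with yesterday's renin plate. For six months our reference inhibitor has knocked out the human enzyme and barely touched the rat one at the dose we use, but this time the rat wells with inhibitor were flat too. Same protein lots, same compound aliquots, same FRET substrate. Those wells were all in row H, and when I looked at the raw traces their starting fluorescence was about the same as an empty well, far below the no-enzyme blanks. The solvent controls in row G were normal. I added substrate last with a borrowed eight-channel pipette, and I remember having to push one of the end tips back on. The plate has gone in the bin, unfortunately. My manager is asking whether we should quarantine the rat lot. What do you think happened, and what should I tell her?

Row H almost certainly got little or no substrate. Even uncleaved FRET substrate has some background fluorescence, which is what your no-enzyme blanks show. Inhibited or dead enzyme would sit at that level, but yours looked like empty wells. A loose end tip fits one failed row, and the normal solvent controls in row G, assuming they contained rat enzyme, show that the lot is active.

To confirm, run rat and human enzyme with and without inhibitor in triplicate, plus no-enzyme blanks, using the same lots and aliquots. Use your own pipette, move the rat inhibitor wells to the middle of the plate, and check that the liquid levels match across the tips. If those wells start at blank level and still stay flat, make a fresh inhibitor dilution and compare a dose response against another rat lot.

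I'd tell her: "I don't think we need to quarantine the lot. The affected wells had no substrate signal, most likely because of a loose tip, and the uninhibited controls were normal. I'm treating row H as invalid and repeating it to confirm."

Keep the raw traces with the run record, and have the person who lent the pipette check that channel for leaks. Flagging any well that starts far below the blanks will catch this in future.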